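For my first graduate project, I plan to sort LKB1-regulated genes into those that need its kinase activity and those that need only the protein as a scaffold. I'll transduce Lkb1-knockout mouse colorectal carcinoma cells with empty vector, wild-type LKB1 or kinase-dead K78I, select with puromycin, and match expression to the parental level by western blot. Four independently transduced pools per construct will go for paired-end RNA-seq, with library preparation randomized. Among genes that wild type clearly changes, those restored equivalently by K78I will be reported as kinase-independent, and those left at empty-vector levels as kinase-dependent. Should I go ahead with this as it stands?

The classification assumes that K78I removes catalysis while preserving the rest of the protein's functions. The surrounding design is sound. Independent pools average out integration effects, empty vector controls for transduction and selection, randomised library preparation limits batch bias, and matching to parental expression guards against overexpression and mutant instability. Requiring equivalent restoration also avoids mistaking a nonsignificant difference for rescue.

The western blot, however, measures only abundance. K78I replaces the conserved lysine that positions ATP, and although it is widely used as kinase-dead, substitutions at this lysine leave residual activity in some kinases. Whether K78I does so in these cells is not established by anything in the plan. A small remainder could matter because LKB1 sits upstream of AMPK, the SIKs and related kinases, where amplification and days of stable expression could turn weak activity into a nearly full transcriptional response. The most sensitive kinase-dependent genes would then be reported as scaffold targets. Replication would reproduce that error, and finding other genes unrescued would not exclude it, since those might simply need more activity.

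The converse risk is that the mutation disturbs a binding function, making a scaffold target appear kinase-dependent. Both errors arise from resting the entire interpretation on one allele. A mechanistically different mutant, such as D194A, which removes the magnesium-binding aspartate, would expose effects peculiar to K78I for the cost of four more pools.

As it stands, the design carries a real risk of false kinase-independent calls, so it should be amended before sequencing. Add an expression-matched D194A arm and classify only genes on which the two mutants agree. Also confirm that both mutants leave AMPK Thr172 phosphorylation under energy stress at the empty-vector level while wild type restores it, using that comparison because CaMKK2 can supply background phosphorylation. A mutant that signals above that background cannot serve as evidence of a scaffold function.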